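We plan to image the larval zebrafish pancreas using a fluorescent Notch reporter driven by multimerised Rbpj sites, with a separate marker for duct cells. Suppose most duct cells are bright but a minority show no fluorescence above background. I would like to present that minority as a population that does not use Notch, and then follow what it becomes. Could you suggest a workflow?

Your proposed population is defined entirely by the absence of signal from one synthetic reporter. In the adult Drosophila midgut, a reporter of that general design leaves stem cells blank despite their weak, Notch-dependent target expression. Your fish reporter may or may not have a similar blind spot, so check before naming the cells.

Choose an endogenous Notch target expressed in the duct and detect it by sensitive in situ hybridisation, or use a second reporter. Examine the blank duct cells in normal larvae, then compare duct cells after Notch loss of function, confirming that the block worked. Use the independent marker throughout, and bear in mind that losing Notch can change cell identity.

Keep imaging settings fixed, include background controls, and inspect cells well away from bright neighbours. If faint expression disappears without Notch, describe it as Notch-dependent, without treating its intensity as a gauge of current signalling. If it persists despite an effective block, do not count it as Notch activity.

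Go ahead with following their fate, but call them reporter-negative duct cells in the meantime.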